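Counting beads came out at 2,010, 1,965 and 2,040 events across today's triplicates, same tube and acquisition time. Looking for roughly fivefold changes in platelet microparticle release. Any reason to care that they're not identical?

No, those counts agree very well. Random sampling alone gives a standard deviation of about 45 on 2,000 events (the square root of the count), or 2.2%. Yours is about 38, or 1.9%, which is negligible against a fivefold change.

Carry on, normalising each microparticle count to its own bead count and mixing just before acquisition, since beads settle. Repeat reads of one tube only test acquisition, so put further replication into separate preparations and donors.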